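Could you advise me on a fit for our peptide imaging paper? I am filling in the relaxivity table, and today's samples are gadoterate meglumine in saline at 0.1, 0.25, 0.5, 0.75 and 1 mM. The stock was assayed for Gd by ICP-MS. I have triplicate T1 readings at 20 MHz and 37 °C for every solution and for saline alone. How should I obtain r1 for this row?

Your readings arise because each gadolinium complex adds to the background relaxation rate of water, by an amount that depends partly on how fast it tumbles. When tumbling stays the same throughout a series, the added rate is proportional to concentration.

That proportionality can fail for chelates attached to peptides, which may self-associate and rotate more slowly in stronger solutions. Those compounds call for a broad series with r1 evaluated at each level. Your samples, however, contain gadoterate, a small chelate with no peptide that does not appreciably associate in saline at these concentrations. The ordinary linear fit is right, and your current series is sufficient.

Convert each T1 to seconds and take its reciprocal. Average the repeated readings for each solution, then fit 1/T1 = intercept + r1 × c, with c in mM Gd. Inspect the residuals as you normally would, and confirm that the intercept agrees with the saline rate. Enter the slope in mM⁻¹ s⁻¹, with an uncertainty that includes the Gd assay, and state the medium, frequency and temperature.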